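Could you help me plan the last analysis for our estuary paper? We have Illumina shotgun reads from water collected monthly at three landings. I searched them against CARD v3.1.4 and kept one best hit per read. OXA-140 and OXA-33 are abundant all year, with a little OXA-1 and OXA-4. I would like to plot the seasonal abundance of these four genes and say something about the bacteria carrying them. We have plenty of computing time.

Treat OXA-140 and OXA-33 as one candidate gene, OXA-4, and confirm it by assembly before plotting anything. Your release lists them separately, but they are 705 bp and 768 bp copies of parts of the 831 bp OXA-4 sequence. Reads from one gene can therefore scatter across names, giving you several curves that each understate it.

1. Align all four references with the rest of the OXA-1 family, checking length as well as identity. Fold each wholly contained entry into its longer allele, and keep all candidates if several contain it. This matters most, because it points to OXA-4 despite its low count and OXA-1's greater familiarity.
2. Rerun the search with tied best hits retained, and calculate the share of ambiguous reads. A perfect match identifies an allele only if it spans a distinguishing position.
3. Assemble each sample, predict genes, and compare them with full-length references. Examine reference coverage and runners-up, since partial entries can also score 100%. Accept OXA-4 only if the complete gene distinguishes it.
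4. Map the reads back as nucleotides, looking for even depth and agreement at distinguishing positions. Assembly can hide a minority allele, so keep OXA-1 separate if reads independently support its differences.
5. Count each read once against the complete gene. Plot (gene reads / gene length) / (16S reads / 16S length), which gives copies per 16S rRNA gene.
6. Compare the gene's length-normalized coverage with its contig's. Similar values support that context, a deeper contig suggests some copies lack the gene, and a deeper gene suggests other locations. Use flanking genes only as clues to the host, which could be an environmental bacterium.

In the paper, give the family, the supported allele, and the labels you merged. If you change CARD releases, check the references again.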